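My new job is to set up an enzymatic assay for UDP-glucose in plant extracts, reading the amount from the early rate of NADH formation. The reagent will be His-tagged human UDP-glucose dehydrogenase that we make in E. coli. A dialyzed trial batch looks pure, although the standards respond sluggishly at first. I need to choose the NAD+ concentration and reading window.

I should fix the reagent before tuning the assay. That sluggishness points to UDP-4-keto-xylose from E. coli, an inhibitor that stays bound through dialysis and gel filtration, delays turnover and inflates apparent Km values. Adding more NAD+ would leave it in my stock.

I will wash the enzyme on cobalt resin with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, omitting glycerol, until the 260 nm peak clears. After elution and dialysis, I will require lag-free traces and essentially no 262 nm peak in a boiled aliquot's supernatant. Then I can calibrate.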